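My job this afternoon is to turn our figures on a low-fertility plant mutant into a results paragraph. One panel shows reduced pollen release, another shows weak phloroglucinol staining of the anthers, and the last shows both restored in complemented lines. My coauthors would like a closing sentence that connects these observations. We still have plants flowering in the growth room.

I am tempted by "reduced lignification likely impairs dehiscence," but none of these panels shows an anther failing to open, and "likely" does not supply that observation. Phloroglucinol depends largely on coniferaldehyde groups. We could get the same figures from lignified anthers that split normally after their pollen had died. Complementation would correct that mutant too, even if the two effects were independent.

Today I can write, "Reduced staining suggests altered lignin content or composition, and the cause of low pollen release remains undetermined."

To say more, I need three or more plants of each genotype. I will follow septum and stomium opening in toluidine blue sections from late buds to fresh flowers, and inspect intact, Alexander-stained anthers for filled purple grains or collapsed green husks. I will also compare endothecium autofluorescence at identical settings to see whether the lignin signal persists.

Pollen held in unopened or late-opening anthers would justify the dehiscence sentence. Normal opening with collapsed grains would make this a paragraph about pollen abortion, with the stain reported on its own.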